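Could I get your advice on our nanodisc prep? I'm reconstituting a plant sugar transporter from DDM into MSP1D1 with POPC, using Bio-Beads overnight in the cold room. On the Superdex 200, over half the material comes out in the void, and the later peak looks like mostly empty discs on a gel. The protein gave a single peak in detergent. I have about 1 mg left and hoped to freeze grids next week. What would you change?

My best bet is that the transporter aggregates as the DDM comes off, before discs can capture it. I'd increase the disc excess and slow the detergent removal. Start at a molar ratio of 1:10:500 for transporter, MSP1D1 and POPC, with the lipid fully dissolved in cholate and about 15 to 20 mM cholate in the final mix. Incubate for an hour on ice, then add washed Bio-Beads in three portions an hour or two apart, totaling 0.5 to 0.8 g/mL, and leave overnight. Include the substrate sugar, which may stabilize the protein, and keep glycerol below 3%.

First, run the old void fractions on a gel without boiling. Mostly transporter with little MSP suggests aggregation or proteoliposomes, and negative stain will distinguish them. Vesicles mean too much lipid, so drop to 35 to 40 POPC per MSP. The other possibility is a tight fit. MSP1D1 should hold a 12-helix monomer, but a SUC/SUT dimer or SWEET trimer may do better in MSP1E3D1, at about 100 POPC per MSP.

Spend about 200 µg on four trials: the conditions above, lower lipid, MSP1E3D1, and soy polar lipids in place of POPC. Compare them on a Superdex 200 5/150 if you have one, alongside a little detergent stock to confirm it hasn't deteriorated.

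Scale up the winner with 400 to 500 µg. Remove empty discs using the transporter's tag before sizing, remembering that nickel only works for this if the MSP's His tag has been cleaved. Check the leading edge of the disc peak, where loaded discs tend to run, and aim for 1 to 2 mg/mL for grids.

Keep the last 300 µg in detergent. If nothing works by early next week, exchange it into LMNG or GDN and freeze at around 4 to 5 mg/mL.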